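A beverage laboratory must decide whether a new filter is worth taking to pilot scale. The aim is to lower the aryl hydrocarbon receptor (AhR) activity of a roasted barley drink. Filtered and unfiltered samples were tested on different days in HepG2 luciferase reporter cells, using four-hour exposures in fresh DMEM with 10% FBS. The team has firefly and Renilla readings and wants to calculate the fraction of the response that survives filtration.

Begin with what each well measures. Let B be the vehicle's firefly/Renilla ratio and S the increment caused by the drink. In a simple additive model, fold induction is

F = (B + S)/B = 1 + S/B.

With f for filtered and u for unfiltered, the apparent surviving fraction is

R = (Ff − 1)/(Fu − 1) = (Sf/Su) × (Bu/Bf).

This equals the desired Sf/Su only when the baselines match. It is precise only when Fu stands well above 1.

Fresh medium threatens both conditions. DMEM activates AhR even after dark storage, and can make B a few hundred times its PBS value, forcing F towards 1. FBS removes between about a third and almost all of this background, varying from run to run. Thus Bu/Bf can make a useless filter look effective. Subtracting B cannot restore response range already used up by the medium.

The measurement therefore needs a small, shared B:

1. Seed one 96-well plate for both drinks the previous day.
2. Dilute them equally in warm calcium- and magnesium-free PBS, starting at 10% and choosing a non-toxic dose below saturation.
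3. Include vehicle and a known agonist, match solvents, and run triplicates with and without 10 µM CH-223191.
4. Aspirate, rinse with PBS, and expose to 100 µL for four hours at 37°C. Verify attachment, lyse and read.
5. Calculate F against same-fluid vehicle, then R, and repeat on separate days.
6. Repeat in pure adult human serum. B stays low there, but S depends on the fluid, enough to reverse agonist rankings.

The case for scaling up is strongest if R is consistently well below 1 in both fluids. R describes reporter response, and does not give the amount of chemical removed or an effect in people. Because the background estimates are thinly supported, measure B yourself in each fluid and in medium, with and without antagonist.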